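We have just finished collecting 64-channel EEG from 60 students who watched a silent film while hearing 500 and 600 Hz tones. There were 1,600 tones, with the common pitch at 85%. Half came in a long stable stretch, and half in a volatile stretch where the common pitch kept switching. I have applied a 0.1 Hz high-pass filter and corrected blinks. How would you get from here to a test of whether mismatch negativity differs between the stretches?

The key choice is to admit tones after two identical predecessors. Insisting on the usual five would leave you around 50 deviants per stretch, whereas two gives around 100. Fifty will show the mismatch itself, but can easily miss its smaller modulation, which carries twice the error, particularly with the drift your filter retains.

First, commit to two as the main analysis. Throughout the recording, code a pitch switch after two or more identical tones as deviant, and code the third tone in each run as standard. Tally all four cells after artefact rejection.

Next, subtract standard from deviant within each stretch, covering central channels around and slightly before 200 ms. Compare these differences with a paired test. Repeat after matching preceding run lengths, since the stretches may differ in local repetition.

Finally, rerun with five predecessors and compare confidence intervals. If the effect keeps its size but loses precision, suspect low power. This check is worthwhile because two has support from only one paradigm in young men and may not be the best possible minimum.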